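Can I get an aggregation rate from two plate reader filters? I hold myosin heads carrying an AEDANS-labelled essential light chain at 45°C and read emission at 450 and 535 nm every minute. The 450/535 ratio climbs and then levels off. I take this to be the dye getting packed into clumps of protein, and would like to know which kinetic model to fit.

First find out what the ratio measures. AEDANS can emit further to the blue on a free light chain than on a bound one, so your climb may be release as the regulatory domain melts. Read unheated wells of labelled chain alone and of labelled heads, matching buffer, dye concentration and gain. Then hold the free chain at 45°C too. If its ratio starts higher and stays steady, release is the likely reading. If the unheated ratios match, release alone cannot explain the climb. Evidence for this direction is limited, so rely on your own wells.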